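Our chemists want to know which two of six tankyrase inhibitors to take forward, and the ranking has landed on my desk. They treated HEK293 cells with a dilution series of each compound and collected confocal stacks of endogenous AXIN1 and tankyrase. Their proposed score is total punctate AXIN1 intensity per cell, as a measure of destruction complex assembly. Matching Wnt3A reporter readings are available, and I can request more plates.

The ranking depends on what those puncta are. HEK293 carries adenoviral E1B-55k, which sequesters the cell's own AXIN1, APC, DVL2 and tankyrase, usually in a single perinuclear body 1–4 µm across. No overexpression is required. Tankyrase inhibitors brighten AXIN1 and tankyrase there, so I could end up ranking accumulation in a structure whose ability to degrade β-catenin is unknown.

My first request is therefore a plate co-stained for E1B-55k, using direct conjugates if hosts clash. Some labs see mostly diffuse staining, so I must find out how common the bodies are in our stock. Being large or near the nucleus is insufficient evidence.

Cells without E1B-55k will define the threshold for that channel. I will build a 3D mask, fill its cavities to capture the core within each shell, and allow a margin for resolution and registration error. This rule has no benchmark, so I will review masks by eye. Overlapping puncta will be scored as E1B-associated and set aside before I choose a threshold for weaker foci. Each dose then gets three readouts from at least 100 cells: aggregates, remaining candidate foci and diffuse signal, which may contain unresolved complexes.

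Next I need two independent E1B-55k siRNAs and a control, with depletion checked by immunoblot around 72 hours. Leftover rods can hold tankyrase, so they belong in the mask. I will also stain γ-tubulin and see whether any centrosomal bodies persist, since their relationship to E1B-55k is unresolved.

The reporter assay needs the same knockdown. Losing E1B-55k can roughly halve maximal Wnt3A induction while resting levels of pathway proteins barely move, so ordinary blots would not reassure me.

Finally, I will retest the compounds in an unrelated, WNT-competent line lacking E1B-55k, because image processing cannot put sequestered protein back. I will recommend two only when their advantage holds there.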